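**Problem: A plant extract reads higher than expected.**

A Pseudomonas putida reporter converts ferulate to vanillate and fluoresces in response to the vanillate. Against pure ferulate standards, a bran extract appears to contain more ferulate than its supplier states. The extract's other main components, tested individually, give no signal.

Such readings can arise when a compound that cannot become the ligand amplifies the response to its precursor. Individual controls miss this. Measure replicated per-cell fluorescence with neither compound, unsaturating ferulate (A), the suspect (B), and both. Calculate E = (F_AB − F_B)/(F_A − F_none), where values reliably above 1 indicate enhancement. Include minor components, since just 0.1 mM quinate boosts the benzoate-driven muconate signal in Corynebacterium glutamicum ΔcatB unless qsuB, which links their pathways, is deleted. Pseudomonas may behave differently, so run the test and verify ferulate by HPLC.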